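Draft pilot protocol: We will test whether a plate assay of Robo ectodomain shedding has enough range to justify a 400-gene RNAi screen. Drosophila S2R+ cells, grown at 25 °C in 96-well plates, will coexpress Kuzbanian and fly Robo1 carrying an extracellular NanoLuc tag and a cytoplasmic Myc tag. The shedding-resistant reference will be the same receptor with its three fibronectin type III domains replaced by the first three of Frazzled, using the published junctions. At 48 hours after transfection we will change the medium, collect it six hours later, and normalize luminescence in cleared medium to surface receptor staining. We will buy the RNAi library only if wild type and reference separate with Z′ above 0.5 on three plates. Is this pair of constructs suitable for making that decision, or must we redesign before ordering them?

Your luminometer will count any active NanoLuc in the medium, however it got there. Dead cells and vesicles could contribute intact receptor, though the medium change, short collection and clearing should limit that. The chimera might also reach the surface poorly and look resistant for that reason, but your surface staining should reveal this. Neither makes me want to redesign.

The reference must also resist cleavage, and a domain swap does not guarantee that in general. Kuzbanian tolerates varied sequences near the membrane, so I would hesitate if you were moving this design to another receptor or choosing new boundaries. You are doing neither. This is fly Robo1 with the published junctions, the same receptor for which the resistant design was made.

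Could the swap disturb signaling or binding to a partner? That would matter if you meant to attribute an axon guidance phenotype to lost shedding. Here the chimera only has to reach the surface and release little luciferase, and your pilot measures both. It need not be perfectly uncleavable, since any residual release with extra Kuzbanian will be included in the Z′ you obtain before spending money on the library.

For the normalization, stain unpermeabilized cells for an extracellular epitope that both proteins share, such as NanoLuc, because Myc is inside the cell and the fibronectin domains differ.

The pair is suitable, so order both constructs as designed and run the three plates. I can't promise that Z′ will exceed 0.5, but that is what the pilot is there to find out.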